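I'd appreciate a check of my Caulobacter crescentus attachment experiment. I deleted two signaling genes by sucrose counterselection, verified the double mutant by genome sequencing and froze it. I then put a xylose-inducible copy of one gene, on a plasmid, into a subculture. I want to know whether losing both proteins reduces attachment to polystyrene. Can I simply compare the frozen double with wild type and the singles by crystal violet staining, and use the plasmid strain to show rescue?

Yes, you can. Extra work is called for when a deletion could be obtained only with a complementing plasmid already present. Uninduced cells may then contain leaked protein, so one tries to cure the plasmid and checks the genomes before settling for depletion. You froze and sequenced your double before introducing the plasmid, so that stock is already a verified null.

Streak wild type, both singles and the double from the freezer, and grow at least three independent cultures of each without antibiotic or xylose. Inoculate wells at equal density and include medium blanks. After incubation, read optical density, rinse, stain with crystal violet, rinse again, dissolve the bound dye and read its absorbance. Report blank-corrected staining alongside growth, so that fewer cells are not mistaken for weaker attachment.

Run the rescue as a separate comparison. Test the complemented double against the double and the appropriate single mutant carrying empty vector, all with identical antibiotic and xylose. Successful rescue should bring attachment toward that of the single mutant that still has the supplied gene.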